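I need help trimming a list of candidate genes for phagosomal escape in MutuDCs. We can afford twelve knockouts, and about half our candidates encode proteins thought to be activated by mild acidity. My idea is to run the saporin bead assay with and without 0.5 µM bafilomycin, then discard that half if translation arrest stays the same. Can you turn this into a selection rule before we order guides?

A quick cut would discard the very candidates this comparison may fail to test. Bafilomycin-treated MutuDC phagosomes can still acidify slightly, which might be enough for those proteins. Saporin escapes under that treatment, yet ammonium chloride abolishes measured escape. The picture is mixed across labs, so establish it in your stock before ordering.

Run vehicle and both drugs together. Track pHrodo in cells with one bead, matching the escape assay's timing, and make sure you can separate ionophore-clamped standards at neutral and roughly pH 6.5. Try the smallest ammonium chloride dose that prevents brightening, checking that cargo release and the reporter survive it. Also dilute the saporin on the beads, since a twofold loss of cargo can shift responders by just a few percentage points.

If only ammonium chloride blocks escape, that does not confirm your acid-activated candidates, as swelling or disturbed trafficking could also explain it. Move them down the list if escape holds up at verified neutral pH in a suitably sensitive assay. Otherwise, keep them in contention for the twelve slots.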